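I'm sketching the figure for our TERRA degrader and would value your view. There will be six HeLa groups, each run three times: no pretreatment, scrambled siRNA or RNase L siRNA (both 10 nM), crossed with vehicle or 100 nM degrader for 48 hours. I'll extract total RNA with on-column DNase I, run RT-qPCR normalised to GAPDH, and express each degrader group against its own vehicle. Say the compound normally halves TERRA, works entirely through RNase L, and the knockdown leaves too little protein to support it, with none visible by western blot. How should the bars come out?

Since each degrader group is divided by its own vehicle, all three vehicle bars sit at 1 by definition, and the information is in how far each partner bar drops.

With no pretreatment, RNase L is available and the compound should halve TERRA as usual. Scrambled siRNA leaves the enzyme in place, so I'd expect the same drop there. After RNase L knockdown, the compound may still bind TERRA, but on your assumptions it has too little enzyme to recruit and no other way to lower the RNA. That bar should stay level with its vehicle.

The thing I'd pause over is whether transfection itself moves TERRA or GAPDH, since siRNAs can shift transcripts nonspecifically. But any such shift is present in both the vehicle and degrader wells of that pretreatment. If an siRNA raised baseline TERRA by 30%, say, a working degrader would take it from 1.3 to 0.65, which still plots as 0.5. The same cancellation applies to GAPDH, and to any baseline change from losing RNase L. To mislead you, the siRNA would have to change the response to the compound by some unrelated route. There's little reason to expect that at a modest 10 nM, and your scrambled pair would reveal any general effect of transfection on that response. So it doesn't alter my prediction, and the six groups are well suited to the question.

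I'd draw three pairs, showing the three replicate points on each bar and allowing for some qPCR scatter. **Vehicle and degrader should be 1 and about 0.5 with no pretreatment, 1 and about 0.5 with scrambled siRNA, and 1 and about 1 with RNase L siRNA.**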